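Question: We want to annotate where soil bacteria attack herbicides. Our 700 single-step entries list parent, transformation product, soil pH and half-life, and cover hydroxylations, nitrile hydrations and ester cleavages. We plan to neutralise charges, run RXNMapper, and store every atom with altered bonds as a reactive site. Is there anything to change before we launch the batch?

Best answer: Look at what your entries leave out. They show atoms arriving without saying what delivered them. Software that assigns origins can fill such a gap with something already in the molecule, making a simple addition look like a rearrangement.

Your absent donors are water and molecular oxygen. If an oxygen already in the herbicide is matched to the added one, you would store a stable group as a site of bacterial attack.

For drug metabolism pairs lacking co-reactants, this is probably why RXNMapper falls nearly 20 percentage points behind maximum common substructure (MCS) alignment in exact labels, with roughly triple the partly correct ones. LocalMapper keeps level with MCS. That rests on one database, so for soil it is a suspicion to test.

Hand-label about 140 random entries and run all three methods on them. Score exact, partial and neighbour-only matches separately, because accepting any overlap can reverse the ranking. If the problem carries over, RXNMapper should show excess partial matches, with parent oxygens sitting in the added groups. Make MCS your default unless that check favours another method.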